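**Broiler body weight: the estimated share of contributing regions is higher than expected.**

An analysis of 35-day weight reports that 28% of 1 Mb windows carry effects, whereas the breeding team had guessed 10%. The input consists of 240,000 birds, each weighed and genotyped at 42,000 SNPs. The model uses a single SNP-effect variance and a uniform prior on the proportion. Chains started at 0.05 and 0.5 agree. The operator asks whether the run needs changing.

**Possible cause to consider.** This proportion, P, can be inflated when markers vastly outnumber records, probably because each window offers enough SNPs to fit residual noise. Chains may then agree on a value near one. That situation calls for estimating P on an evenly thinned panel with a common variance and holding it fixed at full density.

**Diagnosis.** Compare the two counts. This run has nearly six recorded birds per SNP, so that cause is absent. It also uses a single variance, which avoids the tendency of window-specific variances to leave P near its initial value.

**Action.** Keep the direct estimate from all 42,000 markers. Continue drawing P from Beta(1 + w, 1 + W − w), where w of the W windows are currently included. Inspect the traces and effective sample size as you normally would, discard burn-in, and report the posterior mean with its credible interval. State the window size and priors, because the proportion depends on them. Disagreement with the team's guess is no reason to alter the run.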